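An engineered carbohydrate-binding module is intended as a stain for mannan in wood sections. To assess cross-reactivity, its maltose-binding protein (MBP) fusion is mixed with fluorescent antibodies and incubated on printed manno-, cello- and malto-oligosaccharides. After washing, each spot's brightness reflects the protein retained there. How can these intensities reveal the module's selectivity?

Malto-oligosaccharide spots also capture MBP, so brightness reflects both domains. A competitor weakens tag affinity by 1 + [competitor]/Kd. At 10 mM, maltose (Kd about 1 µM) gives roughly 10,000. Yet printed maltodextrins bind more tightly than maltose, probably with added avidity, so signal can survive. Maltotriose (Kd about 0.16 µM) gives roughly 60,000. Hence use 10 mM maltotriose during binding, with 1 mM throughout washing. This single-site calculation cannot guarantee blank spots, so test MBP alone with and without competitor. Assess the module's own starch binding using another tag.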